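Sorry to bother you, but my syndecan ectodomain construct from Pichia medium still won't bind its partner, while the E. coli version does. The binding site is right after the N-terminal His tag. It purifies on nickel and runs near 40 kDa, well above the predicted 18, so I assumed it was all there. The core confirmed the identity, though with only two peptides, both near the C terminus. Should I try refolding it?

I wouldn't refold it, because syndecan ectodomains are largely disordered and have little fold to restore. I'd first check whether a Pichia protease has clipped off the N terminus, taking the binding site with it. That would fit the active E. coli version and the two C-terminal peptides. Syndecans run anomalously slowly even without sugars, and O-mannosylation can put even a fragment at 40 kDa. Nickel binding doesn't prove the tag is there either, because untagged fragments can copurify, probably through native histidine clusters. Check your sequence for stretches such as HXHXH, without which this is less likely.

The other serious possibility is that Pichia has O-mannosylated serines and threonines in or near the binding site, masking it. That would also fit the poor peptide coverage, since routine searches miss glycopeptides, though scarce trypsin sites could explain the coverage too.

Start with an anti-His blot and a stained gel, loading equal amounts of both versions side by side. If the main Pichia band gives a comparable His signal, the site is very probably there and glycosylation is the leading explanation. If it's weak or negative, suspect clipping, and check the stained gel for a small tagged piece, which can escape blotting. Five or six cycles of Edman sequencing from PVDF will show where the 40 kDa chain starts, and will also reveal any unprocessed secretion leader that could be crowding the site.

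If it's clipped, harvest earlier, induce at 20 to 25 °C near pH 6 with 1% casamino acids, and mutate the cut site or try a protease-deficient strain. Then recheck the N terminus, since another cut nearby can give a similar band.

If the N terminus is intact, check for mannose with a concanavalin A blot, then try jack bean alpha-mannosidase overnight and retest binding alongside a mock-treated sample. Restored binding is convincing, but failure doesn't exclude glycans, since trimming can be incomplete. PNGase F won't remove O-linked sugars. You could also mutate nearby serines and threonines, checking in E. coli that those changes preserve binding.

If you simply need protein that binds, use the E. coli version. If you need native glycosylation, move to HEK293 or CHO cells, since Pichia doesn't make heparan sulfate.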